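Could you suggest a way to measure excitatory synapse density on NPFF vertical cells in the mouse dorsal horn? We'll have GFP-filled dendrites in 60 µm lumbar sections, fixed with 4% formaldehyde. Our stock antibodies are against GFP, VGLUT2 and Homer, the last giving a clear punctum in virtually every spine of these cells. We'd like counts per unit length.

Counting by antibody assumes that the stain reports synapses on your chosen population, and a stain that serves one kind of neuron can miss many on another. GRPR neurons in the same region are an example. Their spines often lack detectable Homer despite bright puncta nearby, so counts come out low and a viral PSD95 tag is needed.

That undercount requires poor staining on the very cells being measured. Yours show clear puncta consistently within their own spines, which is the condition under which Homer is a reasonable marker.

Go ahead with ordinary immunostaining for GFP and Homer. Collect stacks with a 63×/1.4 objective at 0.3–0.5 µm steps, mark the puncta lying inside filled spines and shafts, and divide by the traced length of dendrite.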